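To find how far damage spreads from poorly protected chromosome ends, yeast geneticists insert mutation reporters at several distances. Growth alone would mislead them. It reflects the typical cell, which divides normally, while a minority with long stretches of fragile single-stranded DNA can supply most of the mutations.

In general, a reading governed by the majority says little about a drastic change in a few.

Exercise.

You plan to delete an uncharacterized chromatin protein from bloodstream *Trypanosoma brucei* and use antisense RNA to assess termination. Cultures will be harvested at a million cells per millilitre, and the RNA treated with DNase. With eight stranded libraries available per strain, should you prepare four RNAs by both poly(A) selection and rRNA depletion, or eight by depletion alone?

Solution. Depletion keeps many classes of RNA and counts them as one, so the abundant classes decide the result. Baseline antisense corresponds to the healthy yeast, and a small polyadenylated fraction to the damaged minority. A sharp rise in that fraction could leave the ratio near one, and you would wrongly dismiss the protein.

This probably explains why loss of the modified DNA base J gives peaks near termination sites in poly(A) libraries but almost nothing in depleted ones, where baseline antisense is 10–100 times higher. However, watching only the minority fails too, which the yeast case would not tell you. Loss of histone H4v raises antisense up to about twofold across whole units in depleted libraries, and hardly alters poly(A) libraries.

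Choose the first design. Split each RNA, count strands separately in 5 kb windows, and divide mutant by wild type within each preparation. Score local peaks and unit-wide increases separately.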